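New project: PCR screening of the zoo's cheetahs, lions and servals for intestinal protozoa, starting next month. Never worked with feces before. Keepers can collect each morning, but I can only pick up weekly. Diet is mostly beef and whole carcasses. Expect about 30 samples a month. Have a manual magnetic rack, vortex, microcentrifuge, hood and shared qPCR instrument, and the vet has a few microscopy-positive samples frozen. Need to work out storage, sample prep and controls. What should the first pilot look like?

I'd pilot one extraction kit on about six fresh samples, two per species, plus the vet's positives. Agree on targets with the vet first. Giardia, Cryptosporidium and Tritrichomonas foetus are sensible starters, using published probe assays.

Have keepers freeze labeled, litter-free portions at minus 20 °C on collection, ideally from three days per animal because shedding is intermittent. Transport them frozen. Without a freezer, use a DNA preservative compatible with your kit, never formalin.

Choose a magnetic bead stool kit with inhibitor removal, and use about 100 mg, avoiding hair and bone. Oocysts are tough, so bead beat for 10 minutes on a vortex adapter. Wear gloves and use a biosafety cabinet, since some of these parasites infect people.

Cat feces can strongly inhibit PCR, so also try removing lipids before lysis. In a fume hood and chloroform-resistant tubes, vortex 100 mg with 1 mL of 2:1 chloroform:methanol, spin 5 minutes, discard both liquid phases as halogenated waste, and dry all solids at 40 °C. Its benefit with your kit and frozen samples is uncertain, so adopt it only if inhibition falls and positives amplify at least as early as unwashed aliquots.

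Extract each fresh sample with and without a little positive feces mixed in. Add an internal control at lysis, include an extraction blank, and run positive and no-template PCR controls. Test 2 µL neat and at 1:10 in duplicate. Proceed if the positives and spikes amplify and blanks stay clean. If dilution improves detection, halve the input, and if spikes still fail, add five freeze-thaw cycles before lysis. Washed or not, dilute or repurify inhibited extracts before calling them negative.

Record what each cat ate, because parasite DNA from carcasses can pass straight through. Retest unexpected positives after several days on beef alone.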